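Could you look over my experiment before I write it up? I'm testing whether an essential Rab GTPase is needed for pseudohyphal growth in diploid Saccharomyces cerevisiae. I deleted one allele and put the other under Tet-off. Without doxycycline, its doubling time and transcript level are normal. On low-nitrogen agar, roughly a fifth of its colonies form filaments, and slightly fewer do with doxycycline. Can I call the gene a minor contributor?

Not yet, because you don't know how many wild-type colonies would filament on those plates. With one allele gone and the other under foreign control, your strain may have lost most of the response before you added anything, even with normal growth and transcript. Here is my plan.

1. Integrate the GTPase gene with its own promoter and terminator into your strain.
2. Plate this add-back, your strain and the wild-type diploid on one batch of agar, with and without a repressing dose that largely preserves growth. Use independent cultures.
3. Divide the untreated strain's filamenting fraction by the wild type's, and read this baseline first. Multiply it by your treated-to-untreated ratio to get the total effect. If doxycycline shifts the wild type, divide out that fold change.
4. Repeat with a second transformant.

A low baseline that the add-back restores means the gene matters, however little doxycycline adds. Failed rescue suggests another mutation, a construct effect or a bad add-back. If the baseline is tightly estimated near 1, your original comparison stands, although knockdown may fall short of a null.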